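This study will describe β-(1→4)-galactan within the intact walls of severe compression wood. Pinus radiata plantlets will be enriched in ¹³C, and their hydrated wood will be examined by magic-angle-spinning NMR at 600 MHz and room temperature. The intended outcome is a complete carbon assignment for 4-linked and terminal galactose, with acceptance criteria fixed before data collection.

The primary analysis will use differences between compression and opposite wood, so both will be sampled. Each will provide a cross-polarisation proton-driven spin diffusion spectrum with 30 ms mixing, under one acquisition and processing protocol. This approach exposes every shift of both residue types. INADEQUATE exposes only a subset in this tissue, even without drying.

Slices will be drawn at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal residues. Each opposite-wood slice will be multiplied by a factor k and deducted from its compression-wood counterpart. The starting factor will balance cellulose C4 at 89 ppm and will then be varied. The expected backbone pattern includes broad peaks near 105 ppm (C1), 72–75 ppm (C2, C3 and C5) and 62 ppm (C6).

Sugar analysis will confirm that galactan is present. Difference intensities will not be converted into concentrations, because cross polarisation weights rigid material more heavily, and opposite wood both contains galactan and differs in other polymers. Only complete galactose patterns with positions stable against k will be accepted.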